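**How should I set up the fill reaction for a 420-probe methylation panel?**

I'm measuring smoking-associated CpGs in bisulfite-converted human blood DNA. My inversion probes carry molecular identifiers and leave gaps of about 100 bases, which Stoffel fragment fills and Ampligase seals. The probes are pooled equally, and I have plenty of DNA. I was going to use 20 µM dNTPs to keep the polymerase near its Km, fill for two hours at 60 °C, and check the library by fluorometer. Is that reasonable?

**Best answer**

Start far lower, at 5–50 nM dNTPs, and fill for 16 hours at 50 °C. Km describes synthesis speed, but correct circles compete with empty and chimeric products, and more dNTP can leave you with fewer inserts. You won't run out: your gaps need about 2 fmol for 100 ng of DNA, and 25 µL at 5 nM holds 125 fmol.

Denature 100 ng with 25 pM of each probe, then hybridize for an hour at 54 °C and an hour at 50 °C before adding preheated fill mix.

The evidence is thin, and some labs succeed with more dNTP, so test your whole panel at 5, 50 and 500 nM, each at 50 and 53 °C. Sequence all six, because the fluorometer counts empty circles too. Among conditions with a high fraction of insert-containing reads, take the one covering the most targets.

Expect only about half of an unbalanced pool to reach 20 reads. If you need all 420 sites, consider multiplex amplicon sequencing.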